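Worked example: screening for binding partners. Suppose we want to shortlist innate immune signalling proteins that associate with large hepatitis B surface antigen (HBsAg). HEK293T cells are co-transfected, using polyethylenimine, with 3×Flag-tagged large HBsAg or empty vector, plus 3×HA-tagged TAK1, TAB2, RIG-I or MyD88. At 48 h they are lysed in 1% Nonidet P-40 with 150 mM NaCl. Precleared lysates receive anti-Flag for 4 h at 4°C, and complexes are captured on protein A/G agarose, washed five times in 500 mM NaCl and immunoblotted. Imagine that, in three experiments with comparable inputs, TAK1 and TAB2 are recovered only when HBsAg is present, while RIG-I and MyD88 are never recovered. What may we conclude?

The first thing I'd weigh is whether an overexpressed membrane protein is simply sticky. Large HBsAg could carry bystanders down in detergent micelles or aggregates, and high salt does little against hydrophobic contacts. However, that would have to happen repeatedly for TAK1 and TAB2 while sparing similarly expressed RIG-I and the readily aggregating MyD88, so general stickiness is an unlikely explanation. The empty-vector lanes also exclude binding to the beads, antibody or tag-independent background as the main source.

The other consideration is bridging. TAK1 and TAB2 form a complex, and HEK293T cells contain both, so either tagged protein could be recovered through its endogenous partner or another protein. That is quite plausible, but it affects only a claim of direct binding and leaves your shortlist intact.

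You may conclude that TAK1 and TAB2 associate selectively and reproducibly with large HBsAg under these overexpression conditions, and both belong on the shortlist. RIG-I and MyD88 show no detectable association, although weak contacts could be lost in 500 mM salt. I'd follow up with reciprocal pull-downs and endogenous proteins in hepatocyte-derived cells before claiming physiological relevance.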